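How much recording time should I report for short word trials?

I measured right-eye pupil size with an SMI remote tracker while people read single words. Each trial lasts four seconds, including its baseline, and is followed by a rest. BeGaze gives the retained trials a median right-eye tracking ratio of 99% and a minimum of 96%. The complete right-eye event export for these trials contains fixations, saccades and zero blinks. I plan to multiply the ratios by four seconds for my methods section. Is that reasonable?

Yes, that calculation works for these trials. Your median is 0.99 × 4 = 3.96 seconds, and your minimum is 0.96 × 4 = 3.84 seconds.

The multiplication goes wrong when part of a trial has been labeled as blinking. SMI deducts nothing from the ratio for that time, and its detector seems to accept a blink of any length. A lengthy loss of the pupil can then leave the ratio in the high nineties even though a third or more of one eye's signal is gone. With such recordings, you have to count valid samples and examine blink durations in the eye being analyzed.

What settles your case is the event export. It covers the right eye throughout every retained trial, baseline included, and contains no blinks. There is consequently no blink time for the ratio to credit, and no blink label under which a dropout could hide. That is plausible with four-second trials, since people can blink during the rests.

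Report the two values as measured pupil time before cleaning, name the eye, and give your exclusions as you normally would.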